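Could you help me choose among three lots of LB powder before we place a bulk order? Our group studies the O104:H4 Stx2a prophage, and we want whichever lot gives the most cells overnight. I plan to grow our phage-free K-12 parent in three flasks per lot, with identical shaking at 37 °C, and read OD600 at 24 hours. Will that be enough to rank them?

Most people would simply compare the mean final optical densities, and here that is the right approach.

An endpoint becomes misleading with certain K-12 lysogens of the O104:H4 phage or its near relatives. They double normally in LB but lose much of their turbidity early in stationary phase, probably because the prophage induces and lyses them. A low reading from one of those strains calls for a full curve and a phage-to-chromosome copy ratio before anyone blames nutrition. Your flasks will contain only the phage-free parent, which does not show that crash and has no Stx2a phage to count.

Prepare all three lots with the same water and autoclave cycle. Inoculate the nine flasks from one starter at the same dilution, keeping flask size and fill volume equal. At 24 hours, mix each culture, dilute it into the spectrophotometer's linear range, and read it against a blank from its own lot. Multiply by the dilution factor and average the replicates.

Order the lot with the highest mean, or the cheapest if the differences lie within the scatter between flasks.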